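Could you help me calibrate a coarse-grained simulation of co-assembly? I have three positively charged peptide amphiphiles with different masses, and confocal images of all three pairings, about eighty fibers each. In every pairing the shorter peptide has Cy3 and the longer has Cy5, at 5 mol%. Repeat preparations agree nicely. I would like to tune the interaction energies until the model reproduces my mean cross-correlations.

Hold off on fitting, because you could build dye effects into those energies. At your loading, even labels distant from the β-sheet region can give a different correlation mean and histogram when interchanged. Repeats simply reproduce that bias. The evidence covers few monomers, so test yours.

First, complete the set of six conjugates and image each pairing both ways. Discard the imaging order if interchange alters it or moves values about as far as pairings differ. Averaging the two versions is no reliable cure.

Second, titrate dye-free samples with base until circular dichroism near 220 nm levels off. Across blend ratios at one total concentration, subtract the mole-fraction-weighted pure signals from each blend's signal. Residuals exceeding replicate error point to mixing, although a null means little when the pure signals resemble each other.

Third, dilute dye-free 1:1 blends and pure polymers 100-fold into D2O, checking that fibers remain. Fit each monomer's fully deuterated fraction, over minutes to days, to 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast fraction. Converging curves indicate mixing.

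Ask your model to reproduce only the qualitative order these two assays share. Neither provides block lengths.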